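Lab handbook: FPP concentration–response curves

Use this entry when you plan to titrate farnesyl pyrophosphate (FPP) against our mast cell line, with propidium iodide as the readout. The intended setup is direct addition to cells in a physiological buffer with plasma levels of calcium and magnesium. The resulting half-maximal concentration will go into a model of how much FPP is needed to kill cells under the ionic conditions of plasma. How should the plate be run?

These curves arise because FPP kills the cells when extracellular calcium is available, letting dye in. Physiological buffer can demand several times more FPP than plain saline with calcium added last, for reasons still unsettled. That matters when conserving lipid or checking apparent resistance. Here the model concerns plasma conditions, so the dose needed in physiological buffer is the very quantity wanted.

1. Plate cells with dye in the complete buffer. Keep calcium present throughout, as it is in plasma.
2. Include vehicle wells and fully permeabilised wells, which define the bottom and top of the signal.
3. Add FPP directly, spanning 0–120 µg/mL. The range needs to be wide because clear killing in Tyrode's buffer is obtained at 60–120 µg/mL.
4. Read for about an hour from FPP addition, since both required reagents are then present.
5. Record any precipitate and retain those doses, because precipitation under these conditions is part of the answer.
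6. Fit the curve against added FPP, and give the modellers that half-maximal concentration with the buffer composition.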